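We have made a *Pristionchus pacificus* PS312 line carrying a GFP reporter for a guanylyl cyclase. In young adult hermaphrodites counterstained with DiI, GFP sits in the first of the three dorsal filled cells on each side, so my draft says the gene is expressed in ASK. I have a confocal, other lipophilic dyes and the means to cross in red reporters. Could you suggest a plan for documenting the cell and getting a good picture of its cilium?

Your cell is more likely ADF. The row resembles ASK, ADL, ASI in *C. elegans*, but in *P. pacificus* the putative ADF fills and ASI does not. That leaves three cells with the likely order ADF, ASK, ADL. Settle the identity first, because it changes which ending you should look for.

1. Find ADL by tracing the filled axons. This is the most important step. ADL alone avoids the amphid commissure, reaches the nerve ring laterally and sends branches dorsally and ventrally. It should be the last cell in the row. Do not search for it by paired cilia, as it has only one here.
2. Stain a separate batch of nontransgenic adults with DiO, whose green signal would otherwise be confused with GFP, and counterstain with DiI. DiO should enter only ADL and the more ventral ASJ. Counting forward from ADL gives ASK and then ADF.
3. Cross in reporters characterized in this species, and image red ones without DiI. Your cell should overlap with *Ppa-odr-7*, which labels ADF and the more ventral AWC. It should be separate from *Ppa-odr-3*, which labels ASK and the putative AWA.
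4. Now image the ending. Look for a large, irregular swelling about 14 µm behind the nose tip, with two cilia extending into the channel. Calibrate that distance on pilot stacks, and remember that tightly bundled cilia can appear single.
5. Follow the dendrite back to the filled cell body. The putative AWA also has two cilia, although it does not fill. Channel position and sheath entry order are poor guides, since they can differ between sides.

If these checks agree, report expression in "putative ADF (AM9)". ADL is well supported, but the ADF name depends mainly on ending shape and does not establish function.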